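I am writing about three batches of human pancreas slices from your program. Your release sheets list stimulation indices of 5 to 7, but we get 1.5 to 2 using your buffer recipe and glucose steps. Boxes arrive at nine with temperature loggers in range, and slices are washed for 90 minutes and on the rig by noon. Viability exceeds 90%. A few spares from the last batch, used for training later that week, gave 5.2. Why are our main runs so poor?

Most likely the slices need longer to recover from shipping than a wash allows. Your spares reached 5.2 after extra time, which suggests the tissue and rig are fine. Recently shipped slices can be viable yet respond weakly to glucose or leak insulin at baseline, lowering the index.

- Rest the next batch for about 24 hours from arrival under the conditions your spares had, ideally in medium with about 5.5 mM glucose and trypsin inhibitor. Use gas-permeable dishes if you can, since slices submerged on inserts can become hypoxic within a day. Keep the 90-minute wash.
- The best rest after shipping isn't established, so run a few slices from one donor on arrival, at 24 hours and at 48 hours, comparing absolute basal and stimulated insulin. Adopt the shortest rest that restores the response.

If resting doesn't help, check what else differed in the training run, especially rig temperature, flow and buffer batch, and send us the raw traces to compare with ours.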